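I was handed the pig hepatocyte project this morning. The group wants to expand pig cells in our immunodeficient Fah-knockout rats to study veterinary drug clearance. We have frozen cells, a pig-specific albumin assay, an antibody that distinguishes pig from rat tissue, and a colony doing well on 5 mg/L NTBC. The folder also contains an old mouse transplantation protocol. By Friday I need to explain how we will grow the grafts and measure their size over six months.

Most people would copy the mouse protocol, pulling NTBC and putting it back once weight falls. But my hosts are rats, whatever cells I give them. They last only about ten days off the drug, and I cannot trust weight to tell me when their livers are failing. Simply leaving them on a low dose would stretch that to about three weeks. I need to decide when each injury period ends before it begins.

My starting point is a week at 0.2 mg/L followed by four days at 5 mg/L. There is little slack, as nine days at the low dose could cost me half the rats.

The evidence is slim, concerns human grafts, and leaves the effect of scheduling entangled with dose and retrorsine. So I will start with small ungrafted groups. I first want a concentration that causes real injury yet prolongs life, probably between the lethal 0.05 mg/L and the mild 0.5 mg/L. Next I want the longest phase they tolerate repeatedly, judged on survival, ALT, AST, and fibrosis. Ki67 should mark around 3% of hepatocytes with cycling and fall with retrorsine.

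If those settings hold, I will proceed in this order:

1. I keep recipients on 5 mg/L and give retrorsine, 30 mg/kg intraperitoneally, a fortnight before surgery to stop their own hepatocytes competing.
2. I start the first low-dose week seven days before surgery.
3. I deliver 2.5 million cells through the portal vein, treating that number as provisional for pig cells.
4. I post dated water changes for every 11-day cycle until the finish.
5. I keep weighing and examining the rats, but only to rescue early or call a humane endpoint. Looking well earns no extension.
6. I track pig albumin, then measure the pig-positive share of whole sections from three lobes.

Even good human grafts fill only about a third of the liver in seven months. Pig cells may differ, so I will not promise full replacement.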